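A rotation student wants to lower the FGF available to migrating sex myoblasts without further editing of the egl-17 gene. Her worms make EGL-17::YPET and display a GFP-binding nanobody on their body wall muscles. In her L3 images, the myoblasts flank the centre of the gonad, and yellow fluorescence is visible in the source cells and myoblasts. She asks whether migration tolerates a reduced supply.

**What do the normal positions establish?**

They establish nothing about reduced supply. A nanobody that traps other tagged ligands can miss this one, and she reports no ligand on muscle.

**What should she use instead?**

She should express the ligand's own receptor isoform, EGL-15(5A), in muscle, where it acts as a sink.

**How will she know it works?**

Ligand should collect on muscle only with the sink, and correctly positioned myoblasts should hold less than stage-matched controls. Only about half the cells will be misplaced, so position cannot replace these measurements.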